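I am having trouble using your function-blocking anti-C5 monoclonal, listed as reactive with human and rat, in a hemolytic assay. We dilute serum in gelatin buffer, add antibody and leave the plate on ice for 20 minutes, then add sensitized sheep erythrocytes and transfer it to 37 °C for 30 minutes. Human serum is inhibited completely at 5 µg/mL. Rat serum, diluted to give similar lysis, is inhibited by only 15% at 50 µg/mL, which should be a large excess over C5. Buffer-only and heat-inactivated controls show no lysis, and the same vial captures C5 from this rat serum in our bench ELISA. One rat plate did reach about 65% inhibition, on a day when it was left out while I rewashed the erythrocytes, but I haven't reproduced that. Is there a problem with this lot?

The lot is probably fine, since it blocks human C5 and captures rat C5. Your 65% plate suggests that it binds rat C5 too slowly for 20 minutes on ice, although that is only one observation. Warming after adding the erythrocytes would come too late, because binding then races against irreversible C5 cleavage.

1. Preincubate antibody and rat serum for 20 or 60 minutes, each on ice and at room temperature, and also for 30 minutes at 37 °C. Test 0, 5, 50 and 150 µg/mL, with human serum as a positive control. Compare each condition with its own antibody-free control, because complement decay during warming can mimic inhibition. If longer or warmer incubation restores blocking, adopt it and report those conditions with your results.
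2. If only more antibody helps, weaker affinity for rat C5 is likely. A little free C5 can sustain lysis despite antibody excess, so use the higher dose and dilute serum to give 50 to 70% lysis.
3. If neither helps, the antibody may bind rat C5 without blocking it effectively. ELISA capture needs only some C5 to bind, and listed reactivity does not necessarily mean neutralization. Switch to an antibody validated for rat hemolysis, or the C5 inhibitor OmCI.

For a single next attempt, I would use 50 µg/mL for 60 minutes at room temperature, with the plate sealed and the erythrocytes washed beforehand to keep timing consistent.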